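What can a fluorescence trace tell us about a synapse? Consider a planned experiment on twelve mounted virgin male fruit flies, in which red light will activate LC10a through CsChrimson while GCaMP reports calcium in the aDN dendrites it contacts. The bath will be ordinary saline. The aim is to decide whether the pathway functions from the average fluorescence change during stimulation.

A quick reading would equate zero signal with zero transmission and wrongly discard this pathway.

Start with the measurement, R = (F − F₀)/F₀, where F₀ is prestimulus fluorescence. Schematically, R = g(E − I) + S. Here E is evoked excitation, I is inhibition, S is spontaneous activity, and g is zero below a detection threshold. A flat trace therefore fits either absent excitation or excitation held down by inhibition. Male aDNs are the second case.

To expose E, reduce I. Apply 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes and remeasure the same dendrites in the drugs. Raising picrotoxin to 300 µM increases R.

Picrotoxin can raise S too, so align trials to the light and require a time-locked rise. That rise must be absent with vehicle alone and in treated flies lacking retinal.

Nothing in the equation specifies how E arrives. My bet is on the direct contact, though a brain-wide block might admit a detour. Conclude from a controlled rise that disinhibition reveals the pathway, and test for a single synapse separately.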